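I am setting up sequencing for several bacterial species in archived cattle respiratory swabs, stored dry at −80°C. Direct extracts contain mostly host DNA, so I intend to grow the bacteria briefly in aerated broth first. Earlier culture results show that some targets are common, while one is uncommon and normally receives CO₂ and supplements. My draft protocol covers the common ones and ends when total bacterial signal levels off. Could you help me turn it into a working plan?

Put the uncommon target back in, and let each species' curve in known-positive swabs determine when you stop.

Pure-culture requirements can mislead here. *Histophilus somni*, for example, can increase from frozen swabs in aerated glucose broth without added CO₂, although the reason is unknown. It also peaks late, at around 14 hours, whereas *Mannheimia haemolytica* levels off near 8 and total 16S near 10. Stopping with the total can cost you severalfold in signal from a late grower.

1. Choose culture-positive and culture-negative swabs for every target.
2. Incubate each head separately in 14 mL of brain heart infusion with 1% glucose at 35°C. Stir vigorously under an air-permeable seal.
3. Pellet 1 mL at 0 hours and every two hours from 8 to at least 16.
4. Extract DNA and run species-specific and 16S qPCR. Loading equal DNA measures each target's share, so account for dilution and yield if you want copies per milliliter.
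5. Graph each species with its positives and negatives apart. When few animals carry it, the combined median can fall even as it rises in the carriers.
6. Harvest where the targets are jointly highest, expecting about 14 hours. Confirm that the positives exceed any signal in the negatives.
7. Sequence, then divide each species' assigned bases by its genome size to obtain coverage. Draw no conclusions from missing resistance genes where coverage is low.
8. Choose detection cutoffs species by species, and test them on an independent set of swabs.

The evidence for these timings is thin, especially for *H. somni*, so trust your local curves and sequence some unincubated material to confirm the gain. Some demanding organisms, including *Mycoplasma bovis*, remain scarce in this broth and need another approach. Finally, growth reshapes the community, so do not report read proportions as abundance in the animal.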